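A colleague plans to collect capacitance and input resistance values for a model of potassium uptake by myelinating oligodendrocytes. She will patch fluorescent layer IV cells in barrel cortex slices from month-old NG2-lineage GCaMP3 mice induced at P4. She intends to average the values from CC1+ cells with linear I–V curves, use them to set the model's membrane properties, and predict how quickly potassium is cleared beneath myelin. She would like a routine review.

Values like these come from whichever cells are visible enough to attract a pipette. In at least one line matching her description, that choice yields linear, CC1+/NG2− cells without myelin basic protein (MBP). They are most likely still differentiating. Her model could therefore predict clearance beneath myelin from the membranes of cells that have made none. Older animals are no solution, because the same holds at three months.

She should add 5 mM biocytin to the pipette, stain the fixed slices for MBP, CC1 and NG2, and trace each fill for MBP+ sheaths. Neighboring myelin at that depth must stain before she accepts a negative.

Beforehand, matched sections stained for GFP, CC1 and MBP will show whether labeled myelinating cells are available. If they are frequent but absent from her recordings, a reporter confirmed to remain bright with maturation is worth a try. If they are sparse, she could try labeling them independently.

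I recommend fitting the model only to sheath-bearing cells, and tabulating the rest as fluorescence-selected, putative differentiating oligodendrocytes.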